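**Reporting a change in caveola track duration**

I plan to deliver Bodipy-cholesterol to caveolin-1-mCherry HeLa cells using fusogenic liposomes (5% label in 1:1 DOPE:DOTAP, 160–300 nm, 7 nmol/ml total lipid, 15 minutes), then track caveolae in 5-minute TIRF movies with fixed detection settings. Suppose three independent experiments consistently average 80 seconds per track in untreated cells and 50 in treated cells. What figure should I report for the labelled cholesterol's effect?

Your tracks shorten by 30 seconds out of 80, or 37.5%. The main question is how much of that belongs to the carrier, since treated cells receive about nineteen DOPE or DOTAP molecules for each labelled cholesterol, and untreated cells receive none.

Added membrane could lower tension, and cationic lipid could disturb protein binding at caveolar necks. As a rough estimate, one millilitre over 300,000 cells offers 10^10 lipids per cell. If a few percent fuse in 15 minutes, that adds several percent to the plasma membrane, an amount cells can accommodate through normal membrane turnover. About 2 μg/ml of DOTAP is also a mild exposure. The carrier could shift duration somewhat, but explaining the result would require it to remove over a third of the residence time. Cholesterol is the likelier driver, because it concentrates in caveolae and influences their curvature and scission, whereas the unsaturated carrier lipids should partition there poorly. Still, a carrier shift of even ten seconds would change the cholesterol-specific figure to about 29%, so the wording matters.

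The movie length is a smaller concern. A 300-second window clips the longest tracks, more so in untreated cells, which would tend to understate the shortening. Both means are well inside the window, so the comparison is useful as long as you call it track duration. Tracks can end through movement out of the TIRF field, so it is not a direct measure of internalisation.

Report a reduction of about 38% in mean track duration, from 80 to 50 seconds (0.63 times control), for liposome-delivered Bodipy-cholesterol relative to untreated cells. I expect most of that to reflect the sterol. To assign the figure to the sterol alone, include matched liposomes with an inert fluorescent lipid in its place and use those as the denominator.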